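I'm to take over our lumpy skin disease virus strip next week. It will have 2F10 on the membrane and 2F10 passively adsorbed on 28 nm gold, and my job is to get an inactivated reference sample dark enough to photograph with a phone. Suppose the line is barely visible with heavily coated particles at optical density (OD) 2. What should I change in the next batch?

A line forms when antigen binds both gold and membrane, here through the same antibody. In this strip, extra conjugate or heavier coating weakens that line. Across OD 0.5–2, it works best at 0.5, with 0.5–1 times the minimum salt-stabilizing loading. Since labs get differing results with single-clone tests, I'll check mine by crossing 0.5–2 times that loading with OD 0.5–8, at constant volume, with blanks. If I can get 2C6, which binds another epitope, and its blanks are clean, I'll capture with that and titrate again.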